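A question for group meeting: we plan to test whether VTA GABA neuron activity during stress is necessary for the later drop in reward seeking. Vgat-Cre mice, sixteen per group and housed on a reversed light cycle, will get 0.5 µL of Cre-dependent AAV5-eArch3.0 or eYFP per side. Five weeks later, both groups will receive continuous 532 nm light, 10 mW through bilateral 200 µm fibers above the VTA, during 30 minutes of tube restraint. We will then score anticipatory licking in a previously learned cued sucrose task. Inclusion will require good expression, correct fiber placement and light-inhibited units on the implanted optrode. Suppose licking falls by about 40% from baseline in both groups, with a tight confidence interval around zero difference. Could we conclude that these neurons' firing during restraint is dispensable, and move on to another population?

A tight interval with sixteen mice per group makes low power an unconvincing objection, and a 40% fall leaves room to see a rescue. The inclusion criteria deal with missed injections and misplaced fibers. Arch can paradoxically increase spontaneous release at terminals, which might matter for local collaterals, but I am illuminating cell bodies and asking first about their firing.

What does a light-inhibited unit establish, though? Such tests typically last seconds, the timescale on which Arch is most dependable, and here I need silence for 1,800 seconds against stress-driven excitation. Under continuous light, pump current can decline, proton gradients shift and cells can compensate. Nothing in the stated criteria shows that inhibition lasts. If firing returned after a few minutes, both groups would experience most of the restraint with these neurons active, and I could get exactly this precise null. I don't know that escape occurs, but the conclusion requires that it doesn't.

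Duration also changes what the light does. Ten milliwatts through a 200 µm fiber is about 320 mW/mm² at the tip, enough to risk warming when sustained. The eYFP group matches that exposure, so heating cannot create a group difference, but it could contribute to a shared drop. That makes turning up the power a poor remedy. Rebound firing at light offset could also replace the activity I removed, and the same recording that tests for escape would reveal it.

I am confident that this result alone would not show dispensability, so I would not move on yet. I would first use the implanted optrodes in a few mice to follow inhibited units through the full 30 minutes of illuminated restraint and the minutes afterward, and check that light without restraint leaves licking intact in eYFP mice. Sustained suppression, without substantial rebound or an effect of light alone, would let me accept the null for this task.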